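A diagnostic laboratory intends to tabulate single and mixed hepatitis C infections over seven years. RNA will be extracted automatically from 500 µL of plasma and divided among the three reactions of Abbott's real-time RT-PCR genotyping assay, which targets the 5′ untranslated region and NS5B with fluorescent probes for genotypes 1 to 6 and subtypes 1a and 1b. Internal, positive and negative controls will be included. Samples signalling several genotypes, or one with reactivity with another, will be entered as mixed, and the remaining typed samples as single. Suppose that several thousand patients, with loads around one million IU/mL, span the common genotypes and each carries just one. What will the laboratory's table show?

Your counting rule assumes that a second probe signal means a second virus. However, the genotypes differ at only a few positions in the conserved 5′ untranslated region, and a probe can bind imperfectly matched product. At a million IU/mL there is ample product, and natural variation in a patient's virus can weaken the discrimination further. A result of one genotype with reactivity with another can therefore come from a single strain.

The controls will not cancel this. The negative control has no viral template to cross-react, the internal control checks extraction and inhibition, and the positive control represents only selected sequences. Your patients bring much more sequence diversity, and repeating the assay may simply reproduce the same misleading signal. Carry-over could add occasional cases, but should matter less with automated extraction and closed-well detection.

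The assay should type the great majority correctly. Still, with no real mixtures, every extra signal is an error, and even a rough, illustrative rate of 1% gives thirty false cases among three thousand patients. That is comparable to the low prevalence such a survey would be looking for.

Your table will therefore show mostly single infections plus a small, spurious mixed category, probably concentrated in recurring genotype pairs, although the true count is zero. A few samples will also be indeterminate or lack a subtype. Record reactivity and multiple-genotype results separately as unconfirmed, and count them as mixed only after deep sequencing of NS5B or core shows distinct viruses. Genotype 1 together with 1a or 1b is one infection.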